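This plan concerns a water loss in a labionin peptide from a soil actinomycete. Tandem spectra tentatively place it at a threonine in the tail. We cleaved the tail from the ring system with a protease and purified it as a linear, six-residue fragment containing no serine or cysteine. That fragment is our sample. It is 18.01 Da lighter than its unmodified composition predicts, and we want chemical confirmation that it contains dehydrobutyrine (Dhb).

We will use conventional thiol derivatization, driven toward completion. Unexpectedly fast addition is a consideration when Dhb lies within a labionin ring beside the central residue, where distortion probably activates it. Our purified fragment has no ring, so its Dhb should behave as an ordinary, poor Michael acceptor. A matched comparison of cyclic and linear kinetics would add nothing.

We will incubate the fragment with a large excess of β-mercaptoethanol under the laboratory's usual warm, alkaline conditions, alongside an aliquot without thiol. The unmodified synthetic fragment will receive the same treatment to check that the conditions do not themselves create a reactive site. We will look for a single +78.01 Da addition by LC-MS and locate it by fragmentation.

An adduct at the position of the water loss will confirm the assignment. If conversion is low, we will extend the incubation before drawing conclusions, because linear Dhb can remain unlabeled for hours under mild conditions. A negative result alone will not count as evidence that Dhb is absent.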